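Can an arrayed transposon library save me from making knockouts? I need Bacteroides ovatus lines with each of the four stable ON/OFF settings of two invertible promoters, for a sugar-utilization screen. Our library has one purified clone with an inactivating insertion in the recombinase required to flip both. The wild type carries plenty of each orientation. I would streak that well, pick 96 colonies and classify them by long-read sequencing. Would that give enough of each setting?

Expect those colonies to share one setting. They descend from a single clone that cannot flip either promoter, so deeper sequencing won't supply the others.

Obtain several independently made recombinase mutants, and type a few colonies from each with orientation-specific PCR. If they cover your needs, stop there. If they differ, more independent mutants should supply the common settings.

If they all match or a rare setting stays missing, try switching inversion back on temporarily. In Bacteroides fragilis YCH46, restoring the deleted recombinase BF2766 on a plasmid and then losing that plasmid gives all four combinations from one parent. That result does not guarantee success with a B. ovatus insertion mutant, so watch for resumed flipping.

Introduce the intact gene on a replicating, nonintegrating plasmid with a marker different from the transposon's. Select until PCR detects both orientations at each promoter, passaging longer if necessary. Grow several separate cultures without that antibiotic, plate, and type about 30 sensitive clones. Restreak, and take into your screen those that retain the insertion, lack the intact gene and plasmid, and remain fixed after passage.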